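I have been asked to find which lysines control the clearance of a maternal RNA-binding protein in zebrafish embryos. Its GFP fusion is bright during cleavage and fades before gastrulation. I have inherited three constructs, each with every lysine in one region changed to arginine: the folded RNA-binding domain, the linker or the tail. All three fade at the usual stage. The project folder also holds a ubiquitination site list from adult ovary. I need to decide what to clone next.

A protein with many lysines replaced can vanish on time even when one of those replacements, alone, would preserve it. The other changes might weaken the fold or open another disposal route. So I cannot cross off the RNA-binding domain, and injecting more embryos would only repeat any bias in the construct.

I will rank lysines using the ovary list, although it comes from another tissue. Then I will mutate the leaders individually and as one small set, changing as few residues in the fold as possible.

Before clearance starts, I will compare each fusion's brightness with wild type at equal RNA doses. If a mutant starts dim, its disappearance tells me little, though normal brightness would not rule out masking. Afterward I will score the fraction of cells retaining signal in stage-matched embryos from independent clutches. If the set persists, I will test its likeliest site against all its other sites together. If every single fails, I will try small combinations for redundancy.

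Evidence for such masking is thin, so the domain is only a candidate until these constructs test it.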